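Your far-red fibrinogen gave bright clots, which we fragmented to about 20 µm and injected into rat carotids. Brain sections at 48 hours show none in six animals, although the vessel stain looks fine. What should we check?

My best bet is that the fragments lodged and were then lysed or washed out. Rats clear small fibrin emboli quickly, so 48 hours may simply be too late. Check in this order:

1. Test for clearance by collecting two brains within 10 minutes of injection. Mix in some 15 to 20 µm fluorescent beads of another color and immersion fix. Beads with clots point to later loss, beads alone to clot loss or poor detection, and neither to failed delivery. If clots arrive, try 2, 6 and 24 hours.

2. Check delivery by counting fragments in a mock injection through your catheter, since they settle and stick. Use saline with 0.1% BSA, resuspend just before injecting, and flush. Tie off the external carotid and pterygopalatine arteries, keeping forward flow in the internal carotid.

3. Confirm detection today by putting fragments through your fixation, staining and mounting. Use the camera, since far-red is barely visible by eye. A good vessel stain doesn't validate that channel.

4. Rule out sparse sampling by scanning whole sections throughout the injected hemisphere. A thousand lodged fragments gives only about one per 20 µm section.

If you need emboli that last longer, try crosslinking the clots with factor XIII and calcium. Microspheres are the fallback if you only need lasting occlusion.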